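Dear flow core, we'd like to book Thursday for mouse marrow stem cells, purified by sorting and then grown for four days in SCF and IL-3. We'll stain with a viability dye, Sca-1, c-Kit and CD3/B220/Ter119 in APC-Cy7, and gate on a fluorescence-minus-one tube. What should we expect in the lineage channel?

Dying cells often muddy that channel, but your viability dye will take them out. Your control does lack the lineage antibodies entirely, and such controls let a reagent's generic effects masquerade as specific ones. In malaria parasites, for instance, a candidate gene-activating domain can get credit for expression that its DNA-binding partner, TetR, drives alone.

For that to happen here, something must hold antibody regardless of specificity. In older IL-3 cultures, mast cells do, forming a dim false-positive population that calls for isotype gating and heparin. But they take well over four days to develop from purified stem cells, so your sample won't contain them.

Expect most cells to be negative, since these cytokines and this short interval give little lymphoid or erythroid maturation. The fluorescence-minus-one tube is the right guide, so set your boundary at its upper edge and report the fraction below it.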